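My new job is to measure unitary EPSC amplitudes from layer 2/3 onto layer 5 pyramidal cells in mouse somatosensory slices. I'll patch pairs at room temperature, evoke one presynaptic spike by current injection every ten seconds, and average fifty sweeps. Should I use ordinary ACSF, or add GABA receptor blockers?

I'm inferring excitation from a stimulus delivered in tissue full of inhibitory cells. That can mislead if the stimulus also recruits a faster opponent that stops the source from responding. In one-photon glutamate uncaging, parvalbumin interneurons fire first and probably suppress nearby excitatory cells. Those maps read unevenly low, which is why brief halorhodopsin silencing helps there.

But that requires a stimulus shared between the two cell types. My current goes into one pyramidal cell, and I'll see its spike on every sweep. Any interneuron that it recruits fires too late to prevent that spike.

Ordinary ACSF is the right choice. GABA-A blockade would invite epileptiform activity with no hidden input to recover. I'll align the fifty sweeps on the presynaptic spike and measure the short-latency EPSC as usual.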